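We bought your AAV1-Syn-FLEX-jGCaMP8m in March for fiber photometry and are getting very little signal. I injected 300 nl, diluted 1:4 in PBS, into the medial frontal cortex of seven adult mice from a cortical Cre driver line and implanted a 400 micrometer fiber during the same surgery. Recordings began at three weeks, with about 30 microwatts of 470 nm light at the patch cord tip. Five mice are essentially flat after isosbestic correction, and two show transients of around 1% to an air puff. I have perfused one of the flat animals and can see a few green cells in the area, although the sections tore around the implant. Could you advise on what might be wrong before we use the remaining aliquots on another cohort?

The likeliest problem is too few expressing cells beneath the fiber, from dilution, a sparse driver or a mismatch in depth. The torn sections can't separate these. Which driver line is it? In medial prefrontal cortex, Ntsr1-Cre can label sparse layer 5a cells instead of layer 6, though this varies between labs, so check yours with calbindin and Ctip2 counterstains.

Before using more aliquots, record again at five to six weeks and check the rig against a fluorescent sample. Your 30 microwatts is reasonable. Inspect both raw channels, since correction can remove real signal.

Then perfuse a flat mouse and a responder, postfixing the heads overnight with implants in place to limit tearing, and stain for GFP. Plentiful cells away from the tip mean placement, so aim within 200 micrometers above them. If cells are sparse, confirm genotypes and compare undiluted virus with 1:4 in opposite hemispheres of two mice. If both are weak, send us the exact driver line, lot number, storage history and images.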